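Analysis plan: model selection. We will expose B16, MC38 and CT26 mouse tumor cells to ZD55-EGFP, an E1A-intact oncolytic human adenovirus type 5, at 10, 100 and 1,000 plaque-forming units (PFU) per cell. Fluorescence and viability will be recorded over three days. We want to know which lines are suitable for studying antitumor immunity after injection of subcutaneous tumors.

Inclusion of each new line will be decided by a small efficacy pilot in immunocompetent mice. MC38 will be grown in C57BL/6 mice and CT26 in BALB/c mice. At about 80 mm³, tumors will receive 7.5 × 10^8 PFU in 50 μL intratumorally daily for five days, and their growth will be compared with that of vehicle-injected controls. The pilot uses animals, cannot identify the cells that the virus enters, and has not been tested against other selection strategies.

Fluorescence and viability will be reported but will exclude no line. B16 shows essentially no EGFP or killing at 1,000 PFU per cell, yet expresses E1A and raises surface MHC I and CD80. Its injected tumors mount a strong response that requires CD8 T cells. Because this is established for ZD55 in subcutaneous B16, that model enters without a pilot. We will not presume the same of MC38 or CT26.

Where we need evidence of viral gene expression in a dark line, we will blot for E1A one to two days after exposure to 1,000 PFU per cell. Controls will be uninfected cells, cells washed and harvested immediately after virus addition, and infected human A375 cells.

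Newly made E1A will keep the line a candidate, without telling us whether many cells have a stalled infection or only a few were entered. If A375 alone is positive, we will use another line for viral expression work, while recognizing that slight entry or a tumor response remains possible. A blot with failed controls will be repeated.

Neither E1A nor the surface markers will substitute for the pilot, since they are not established predictors of response. The primary endpoint will be growth of the injected tumor, because efficacy in B16 is much weaker at distant sites. Every line whose injected tumors respond will be retained, whatever its fluorescence.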